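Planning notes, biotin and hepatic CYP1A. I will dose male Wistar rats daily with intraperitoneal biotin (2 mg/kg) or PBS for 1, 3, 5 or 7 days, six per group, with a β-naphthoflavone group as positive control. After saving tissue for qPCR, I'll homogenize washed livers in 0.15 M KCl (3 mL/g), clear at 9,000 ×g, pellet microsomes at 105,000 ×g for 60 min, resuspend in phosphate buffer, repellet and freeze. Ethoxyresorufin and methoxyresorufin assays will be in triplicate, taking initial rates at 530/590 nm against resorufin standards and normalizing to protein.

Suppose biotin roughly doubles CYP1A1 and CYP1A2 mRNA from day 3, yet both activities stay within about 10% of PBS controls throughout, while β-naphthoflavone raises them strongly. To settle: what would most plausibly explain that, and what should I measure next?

The strong β-naphthoflavone response shows that the microsomes and assays can reveal induction, so the question is whether a smaller increase could be hidden specifically in biotin-treated rats.

One possibility is that residual biotin inhibits the reactions or interferes with resorufin fluorescence. To conceal a doubling, it would have to halve the signal in both assays. Yet 2 mg/kg is only about 8 μmol/kg before excretion, and free biotin is water soluble. Homogenization, two pelleting steps and dilution into the assay should leave only traces. Biotin also does not absorb or fluoresce at these wavelengths, and inhibition should have depressed activity on day 1, before the mRNA rose. Carryover is therefore not a credible explanation.

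A second consideration is substrate selectivity. CYP1A1 is barely expressed in uninduced rat liver, where other P450s contribute much of the ethoxyresorufin activity, so doubling it could pass unnoticed. However, CYP1A2 is constitutively expressed and contributes substantially to methoxyresorufin turnover. It would have to supply only about a tenth of that activity or less for a doubling to stay hidden, which is unlikely.

The most plausible reading is that the modest rise in transcripts does not yield appreciably more functional enzyme, probably because protein abundance changes little. The next measurement should be CYP1A1 and CYP1A2 protein in the same microsomes, by immunoblotting with antibodies that distinguish the isoforms or by targeted mass spectrometry. The β-naphthoflavone samples should be diluted into the linear range, and basal CYP1A1 may fall below detection. Unchanged protein, the likeliest result, would point to limited translation or offsetting turnover. Increased protein with unchanged activity would instead justify examining heme incorporation and NADPH-cytochrome P450 reductase activity.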